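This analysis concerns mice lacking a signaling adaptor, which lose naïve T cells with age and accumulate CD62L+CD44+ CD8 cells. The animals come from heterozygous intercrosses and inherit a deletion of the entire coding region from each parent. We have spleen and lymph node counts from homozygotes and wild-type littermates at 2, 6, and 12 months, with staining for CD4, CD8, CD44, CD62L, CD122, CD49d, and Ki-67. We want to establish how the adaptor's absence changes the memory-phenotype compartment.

We will first convert subset frequencies to absolute counts for each mouse, because naïve loss alone can raise the CD44-high percentage. Each count will be the organ's live cell total multiplied by the subset's fraction of live cells.

In a CD4-Cre knockout, this pattern would require genotyping sorted subsets, since rare undeleted cells can expand and replace failing mutants. These animals inherit two null alleles, so no T cell has an intact copy to retain. We will therefore analyze the CD44-high cells as mutants on the strength of routine animal genotyping.

For each CD4 and CD8 subset, we will model log counts by genotype, age, and their interaction, adjusting for sex and litter and treating the mouse as the unit. We will report fold differences with confidence intervals.

Within CD44-high CD8 cells, the CD122-high, CD49d-low gate will define the virtual memory phenotype, and Ki-67 will indicate recent cycling. An absolute increase will be reported as accumulation of mutant memory-phenotype cells. Altered differentiation, homeostatic expansion, and effects from other tissues will remain candidate explanations.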